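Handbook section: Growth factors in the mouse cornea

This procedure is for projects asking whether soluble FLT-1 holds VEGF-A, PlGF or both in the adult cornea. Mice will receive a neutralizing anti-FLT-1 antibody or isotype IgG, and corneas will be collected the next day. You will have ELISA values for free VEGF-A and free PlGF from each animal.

Most people would compare groups and call any unchanged ligand unbound. However, on preloaded mouse FLT-1-Fc plates, the antibody AF471 lowers retained VEGF-A signal but not PlGF-2 signal, so flat PlGF cannot exclude a bound pool. Whether that PlGF-2 sits on receptor or plate is unsettled.

1. Load replicate FLT-1-Fc and identically blocked Fc-only wells with each ligand separately (2 ng/ml, two hours, room temperature), so that complexes form first.
2. Maintaining ligand, add antibody or isotype for six hours. Bracket corneal exposure to make the result relevant.
3. Wash, read within the linear range, and subtract Fc-only signal to discount sticking. If little remains in isotype wells, fix blocking or detection.
4. Confirm that each ELISA reads only free ligand. Antibody should leave standards unchanged, and 100 ng/ml FLT-1 should reduce them to background.
5. Interpret corneal values if tissue-level antibody removes most receptor-dependent signal.

Is depleting the receptor sure to work instead? No. It raises free VEGF-A in mouse eyes but is unproven for PlGF. For a weakly displaced ligand, try it first anyway, and confirm protein loss.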